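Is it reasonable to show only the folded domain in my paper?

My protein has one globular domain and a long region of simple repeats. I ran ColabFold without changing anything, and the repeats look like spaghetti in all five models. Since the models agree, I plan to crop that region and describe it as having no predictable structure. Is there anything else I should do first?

Look at the per-residue coverage plot before cropping. All five models used one MMseqs2 alignment, and that search can miss low-complexity regions almost entirely, so their agreement proves little. If coverage plunges over your repeats, run Jackhmmer on the unmasked sequence against UniRef90, small BFD and MGnify. You may get hundreds of times more hits. Verify that they span the repeats, then feed the merged alignment to AlphaFold2. Should a consistent fold appear, present both predictions and call it a candidate. Success is not assured, since some repeats truly are disordered.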